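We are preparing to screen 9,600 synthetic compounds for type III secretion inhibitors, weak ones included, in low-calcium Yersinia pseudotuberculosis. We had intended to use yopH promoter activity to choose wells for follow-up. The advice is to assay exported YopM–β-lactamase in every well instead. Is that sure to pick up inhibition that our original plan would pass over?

Yes. The fusion assay detects modest inhibition that the yopH reporter misses, as is established for compound 3 (C3). The choice follows from how each number arises.

Reporter signal comes from promoter activity. A compound can lower secretion by 30–50% while that activity stays apparently normal. Under your original plan, its well is scored negative and nobody ever examines its supernatant.

Supernatant β-lactamase activity comes from fusion protein that has left the cells. Less export means less enzyme and less nitrocefin turnover, whether or not the promoter responds. Since follow-up cannot recover a compound already rejected, this measurement has to cover all 9,600.

After two hours with compound at 37 °C, spin for five minutes. Combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin and read A490 after 30 minutes. An effect must exceed well-to-well scatter to be seen, so derive the cutoff from replicates. Toxicity and β-lactamase inhibition also reduce the colour, so exclude both, then take the remaining hits to gels of several secreted proteins.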